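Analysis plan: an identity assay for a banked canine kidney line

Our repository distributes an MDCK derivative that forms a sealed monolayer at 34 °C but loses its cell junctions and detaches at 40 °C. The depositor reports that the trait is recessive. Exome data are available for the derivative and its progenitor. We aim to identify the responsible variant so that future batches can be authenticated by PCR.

Lines like this arise when a mutation either makes a protein fragile in heat or removes one that only heated cells require. Screening solely for destabilizing substitutions in essential genes would miss the latter. We will therefore retain every protein-altering variant, including truncations, that is new to the derivative and leaves no normal copy. Dispensability at 37 °C will carry no penalty, since requirements may differ at 40 °C. Candidates will be ordered by their roles in junctions, adhesion and cortical actin. Assay design will follow rescue with wild-type cDNA.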